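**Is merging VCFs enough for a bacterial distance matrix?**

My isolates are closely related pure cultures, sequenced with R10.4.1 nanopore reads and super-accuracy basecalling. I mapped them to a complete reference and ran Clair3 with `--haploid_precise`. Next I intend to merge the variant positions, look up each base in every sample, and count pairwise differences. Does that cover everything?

**Best answer:** Add a second caller first. That flag silently removes real SNPs that Clair3 mistakes for heterozygous, and your lookup cannot find one removed from every carrier. Keeping all heterozygous calls does more harm than good.

Run BCFtools on the same alignments, filter each caller separately, and pool their sites. Recount those in every isolate, assigning N without a clear majority on both strands. Restore a dropped call only when BCFtools and the reads agree. This fix is unbenchmarked, so check some isolates against Illumina data.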